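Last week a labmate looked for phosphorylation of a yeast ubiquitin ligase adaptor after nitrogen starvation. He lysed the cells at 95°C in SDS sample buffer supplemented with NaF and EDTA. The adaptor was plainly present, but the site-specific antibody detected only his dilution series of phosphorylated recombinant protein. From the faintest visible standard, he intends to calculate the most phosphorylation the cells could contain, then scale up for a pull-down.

The calculation would not give a valid ceiling. It assumes that the cellular phospho signal survived lysis, which standards added at the gel cannot establish. Cooking cells in SDS sometimes removes that signal without removing the protein, even when NaF and EDTA are present. A larger pull-down from the same material could fail for the same reason.

He should first starve one culture and freeze it as two pellets. One gets his original lysis, and the other gets cold glass-bead breakage in Triton buffer with inhibitors. After adding sample buffer, he should divide the bead extract, holding one part unheated and taking the other to 95°C for five minutes. All three belong on one gel, at about 50 µg each, probed for the site and for total adaptor.

Signal recovered with beads would overturn his negative, provided a mutant lacking the site shows none. It would not prove that heat strips off phosphate, since the extractions differ in several ways. Such losses are thinly documented, and if he recovers nothing, he should spike his standard in before lysis to check recovery ahead of scaling up.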